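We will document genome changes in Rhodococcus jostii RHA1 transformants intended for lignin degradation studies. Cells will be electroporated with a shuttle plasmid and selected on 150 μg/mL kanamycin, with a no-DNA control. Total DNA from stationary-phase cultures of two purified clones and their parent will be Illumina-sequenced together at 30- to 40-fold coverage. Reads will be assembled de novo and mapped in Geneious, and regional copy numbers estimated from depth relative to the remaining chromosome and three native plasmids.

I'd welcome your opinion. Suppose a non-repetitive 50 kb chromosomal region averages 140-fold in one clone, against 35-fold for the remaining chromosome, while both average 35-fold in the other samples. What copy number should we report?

Your depth ratio is 140 divided by 35, or four, so the question is whether anything besides extra DNA could produce it. Assuming 150-base reads, a single-copy 50 kb region would collect roughly 12,000 reads, and you have roughly 47,000. Counting noise is around 1%, against a 300% excess. Three additional copies add only 150 kb to a genome of about 9.7 Mb, so they barely affect the baseline.

Sequencing bias deserves a thought in such a GC-rich organism, but it mostly acts over short stretches and follows the sequence. Here it would have to raise a whole 50 kb fourfold in one library while leaving the same sequence at baseline in the parent and sister clone sequenced alongside it. That is very unlikely. Replication bias fits no better, since it produces broad gradients over megabases and should be small in stationary phase.

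Misassigned reads from a plasmid could also inflate depth, but the region is non-repetitive, and a typical shuttle vector is far too small to share 50 kb with it. Cross-mapping from the native plasmids should show in the parent too.

I would report about four copies per chromosome equivalent in that clone, meaning three extra, and one copy in the parent and other clone. This is an average over the sequenced culture, as individual cells may differ. Depth alone does not say whether the copies are tandem or elsewhere, so inspect reads spanning the boundaries. The de novo assembly will probably collapse them into one high-coverage copy, which would not contradict the estimate.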